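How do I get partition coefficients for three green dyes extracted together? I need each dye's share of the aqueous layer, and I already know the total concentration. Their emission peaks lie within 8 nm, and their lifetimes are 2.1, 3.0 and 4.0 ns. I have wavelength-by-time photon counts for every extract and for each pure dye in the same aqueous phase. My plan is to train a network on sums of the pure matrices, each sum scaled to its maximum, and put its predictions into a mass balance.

**Best answer:** Change the scaling first, or your coefficients may inherit badly biased fractions. One factor per matrix lets the network rely on tiny spectral differences that real extracts may not reproduce, and synthetic validation won't warn you.

Sum your background-subtracted, per-concentration references, then remove dim wavelengths with one fixed mask. Divide every remaining wavelength's decay by its own peak height, so the network must read lifetimes. Process the extracts identically.

Support for this is limited, so try both scalings on dye mixtures you have pipetted yourself before doing the mass balance.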